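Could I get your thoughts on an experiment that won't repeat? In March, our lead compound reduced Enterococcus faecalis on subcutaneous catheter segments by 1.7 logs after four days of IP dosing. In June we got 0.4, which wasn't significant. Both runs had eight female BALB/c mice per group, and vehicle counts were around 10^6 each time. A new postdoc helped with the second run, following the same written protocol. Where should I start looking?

I'd start with the compound and how it was prepared and injected. Matching vehicle counts suggest the infection held steady, so lower drug exposure is my best bet.

Compare lots, storage and salt correction, then run MICs on both lots and check a fresh dosing solution by HPLC. Have each person prepare and dose while the other watches, since warming, mixing and resuspending often go unwritten. If it has degraded or precipitated, use fresh material made up daily.

Ask how each person cut and placed the segments, too. Intact lumens plug with host tissue, which may shelter bacteria from drug without changing vehicle counts. If technique differed, compare intact segments with ones split lengthwise before inoculation and placed open side down against the tissue.

Next, plot the individual mice. A split between responders and nonresponders suggests IP injections going into gut or fat, which calls for retraining, while a uniform shift points to formulation or timing. Check the actual times too, because a later first dose meets a more tolerant biofilm, and a later harvest allows regrowth. Harvesting soon after dosing could also have flattered March through drug carryover onto the plates.

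Finally, test the difference between the two effects directly. With a standard deviation near one log, each estimate is uncertain by about a log either way, so the truth could lie between them.

If nothing turns up, repeat once, blinded, with both operators dosing animals in every group. Include a known active comparator, baseline catheter counts and a few plasma levels, and power it for a one log effect.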